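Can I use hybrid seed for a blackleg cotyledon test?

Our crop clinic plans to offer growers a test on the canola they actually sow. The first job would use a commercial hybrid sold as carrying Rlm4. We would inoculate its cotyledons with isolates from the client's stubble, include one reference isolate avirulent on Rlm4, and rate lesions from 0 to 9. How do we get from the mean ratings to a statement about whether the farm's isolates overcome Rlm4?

Retest every isolate that scores high on the hybrid against Rlm4 in a strongly responding background, with the susceptible parent alongside, before you call it virulent. Until then, report it as undetermined.

A lesion score reflects the plant's background as well as its resistance gene. On certain Westar-derived lines and a doubled-haploid Quinta line, avirulent isolates sometimes score 7 or more, so the usual cut-off of about 6 gives false reports of breakdown. Whether commercial hybrids do this is not established, which is why you need to check yours. Your single reference cannot do that, because the effect varies by isolate.

1. Obtain the homozygous Topas Rlm4 introgression line and its susceptible parent, Topas DH16516.
2. Check each seed stock, including the hybrid, with several known avirulent isolates and a virulent one. Do not rely on the variety name to tell you its genes.
3. Inoculate each high-scoring isolate onto the hybrid, Topas Rlm4 and the parent side by side. Use eight seedlings per line and four wounds per seedling.
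4. Score every lesion at 10 and 14 days, and decide at 14. Reading early is no shortcut, since some avirulent isolates already exceed 6 on weak lines at 10 days.
5. Look at the parent first. If it does not exceed 8, repeat with fresh inoculum.
6. Otherwise, read Topas Rlm4. Resistance, at roughly 2–5, means the isolate is avirulent. Full disease, generally above 8, means it is virulent. Leave intermediate scores unresolved.

Do not use any of these cotyledon scores to predict how the hybrid will perform in the field. For the question you are asking, tell the client that an isolate overcomes Rlm4 only when it fully diseases the Topas Rlm4 line in a valid run.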